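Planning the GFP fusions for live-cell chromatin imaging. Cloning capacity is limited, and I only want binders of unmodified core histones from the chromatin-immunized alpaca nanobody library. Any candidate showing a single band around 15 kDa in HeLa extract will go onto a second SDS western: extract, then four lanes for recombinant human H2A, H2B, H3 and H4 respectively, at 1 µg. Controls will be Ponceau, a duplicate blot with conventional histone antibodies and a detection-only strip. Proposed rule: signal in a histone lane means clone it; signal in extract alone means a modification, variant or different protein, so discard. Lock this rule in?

The alpaca saw chromatin, in which H2A is folded together with H2B, and H3 with H4. Nanobodies often recognize three-dimensional surfaces, so some of the best candidates may need two histones at once. The second blot offers each histone only on its own.

Would the controls expose a resulting mistake? Ponceau confirms transfer, the conventional antibodies confirm identity, and the detection-only strip excludes secondary reagent background. At 1 µg per lane, too little antigen is unlikely to be the problem. All of these could be perfect while a binder of an unmodified histone pair gave four empty lanes.

But wouldn't such a binder already have failed the first SDS western? Many would, yet not necessarily all. Core histones are abundant and migrate close together, with H2A and H2B especially liable to overlap. As SDS is removed during transfer and washing, neighbouring partners can partly refold and associate on the membrane. The extract could thus present a paired epitope as a single band near 15 kDa, while the separate recombinant lanes could not.

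Signal in extract alone therefore has another explanation besides a modification, variant or unrelated protein. I cannot tell how common it will be in this library, but the loss would be costly, because a binder of the exposed H2A–H2B surface is just what live imaging needs.

The opposite error is also possible, since a binder of an isolated histone may recognize something buried in the nucleosome. That would show up at the first imaging attempt, whereas a discarded clone would never be reconsidered. Testing the pairs also costs no cloning capacity.

Keep the positive half of the rule, but do not lock in the discard step yet. Spot extract-only candidates' test membranes with folded, unmodified recombinant H2A–H2B dimers and H3–H4 tetramers, alongside the single histones, and probe them without denaturation. Clone any candidate that binds either complex, and discard those that remain negative on both the complexes and the individual histones.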